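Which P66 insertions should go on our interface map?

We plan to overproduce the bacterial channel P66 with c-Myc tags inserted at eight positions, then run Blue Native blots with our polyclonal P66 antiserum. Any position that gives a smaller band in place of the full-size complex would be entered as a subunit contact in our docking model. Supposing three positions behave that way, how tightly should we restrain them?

Best answer: Don't restrain them yet. With overproduced, c-Myc-tagged P66, polyclonal antiserum shows only a smaller form of one mutant whose full-size complex is visible with anti-tag antibody. Your rule would turn that assembling mutant into a broken contact. Simply switching antibodies won't do, because anti-tag misses C-terminally tagged P66 that the antiserum detects.

Confirm that each variant reaches the membrane and dissolves in your detergent. Then blot the same extracts twice, once with each antibody, alongside equally expressed untagged wild type and a strain lacking P66.

A specific full-size band on either blot means some complex forms, though a partial defect is still possible. Take that position off your list. If both blots show only smaller forms while wild type assembles fully, assembly or stability is probably impaired. A blank lane decides nothing, and more antibody and longer exposure are the first things to try.

Measure channel activity separately, since mutants with matching antiserum patterns differ in function. Carry forward only positions where both antibodies support a defect, and enter those as loose candidate restraints.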